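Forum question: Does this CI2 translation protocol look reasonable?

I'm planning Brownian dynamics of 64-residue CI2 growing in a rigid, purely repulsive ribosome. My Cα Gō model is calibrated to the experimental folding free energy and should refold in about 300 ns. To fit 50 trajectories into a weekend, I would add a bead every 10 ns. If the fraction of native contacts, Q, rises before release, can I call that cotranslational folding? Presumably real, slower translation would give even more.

Best answer: Change the interval to 100 ns before you submit those jobs. At around 10 ns per residue, this model acquires excess native contacts during synthesis. The curve therefore isn't the lower bound you have in mind, and it can suggest cotranslational structure even for a protein that folds only after release.

Beads may be arriving faster than the chain can diffuse outward, or insertion itself may compress the chain. You don't have to settle the cause, because slower growth fixes the problem either way.

Keep your calibrated parameters, allow 100 ns after each addition, and average Q over your 50 trajectories at each chain length. Analyze the frames after release separately. Budget about 6.4 µs of growth per trajectory, plus time for the released chain to leave and fold.

There is no need to go slower still. For your protein, dynamics and ribosome, 1,000 ns per residue gives essentially the same profile. Let the jobs run past the weekend, and base your claim on growth at 100 ns.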